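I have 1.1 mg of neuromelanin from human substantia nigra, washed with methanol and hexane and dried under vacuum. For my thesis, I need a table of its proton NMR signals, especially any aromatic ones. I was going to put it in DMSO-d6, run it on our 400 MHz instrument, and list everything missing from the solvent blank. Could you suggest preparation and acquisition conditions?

Plan on several extracts of that one sample. Only about 5% will dissolve, so traces of loosely associated compounds can look like major pigment signals. They arrive with the solid, which means your blank will miss them.

Stir the pigment very slowly in 0.7 mL of DMSO-d6 for 48 hours. You do not need sonication. Centrifuge, measure the clear supernatant, and save the pellet. Use WATERGATE water suppression, about 8,000 scans and 1.5 Hz line broadening.

Most importantly, extract that pellet two or three more times with fresh solvent and acquire identically. Expect dolichol at 1.6, 2.0 and 5.1 ppm to stay. The aromatic peak at 7.2 ppm washes out and should not enter your table as melanin. Probable protein signals at 3.7, 4.6 and 5.5 ppm also go.

Then run water-suppressed diffusion NMR (DOSY), starting with a 200 ms diffusion time, 2 ms gradients and 32 strengths. Flag anything diffusing faster than the 5.1 ppm signal, and check the remaining assignments by COSY and HSQC. Your table will mainly describe lipids, because the proton-poor melanic part is effectively invisible.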